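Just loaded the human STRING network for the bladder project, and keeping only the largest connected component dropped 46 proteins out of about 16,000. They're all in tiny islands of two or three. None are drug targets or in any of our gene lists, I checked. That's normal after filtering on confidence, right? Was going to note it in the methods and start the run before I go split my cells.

Yes, that's normal. Confidence filtering leaves a few tiny islands, and 46 proteins is only about 0.3% of the network, with none in your targets or gene lists. Note the STRING version, confidence cutoff and retained node and edge counts in the methods, and start the run.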